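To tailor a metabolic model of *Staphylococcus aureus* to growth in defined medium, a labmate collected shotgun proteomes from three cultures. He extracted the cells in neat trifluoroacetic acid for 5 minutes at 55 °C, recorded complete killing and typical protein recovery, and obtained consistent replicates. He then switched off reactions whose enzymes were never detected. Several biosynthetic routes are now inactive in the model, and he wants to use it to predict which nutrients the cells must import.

The nutrient predictions should wait, because the missing enzymes may reflect sample preparation. With this species, short acid extraction can forfeit something like two-thirds of the peptide identifications obtainable by bead-beating. Dead cells and ordinary recovery do not exclude that loss, and replicates can all miss the same proteins. How much it varies among strains and media is uncertain, so he should measure it.

He should divide one culture into six portions of about 2 OD units and repeat his extraction on three. The rest should be heated in 500 µL of 2% SDS (95 °C, 10 minutes), beaten with 0.1 mm silica beads (three 45-second cycles, 6.5 m/s, 90-second rests), clarified, cleaned by SP3 and digested. All six need the same peptide load and acquisition, with match-between-runs off.

He should then compare fully cleaved peptides, precision and the fraction of protein-coding genes represented by at least two peptides. If beating goes deeper, he should repeat the proteomes that way and rebuild the model. Even then, non-detection alone does not justify switching off a reaction.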